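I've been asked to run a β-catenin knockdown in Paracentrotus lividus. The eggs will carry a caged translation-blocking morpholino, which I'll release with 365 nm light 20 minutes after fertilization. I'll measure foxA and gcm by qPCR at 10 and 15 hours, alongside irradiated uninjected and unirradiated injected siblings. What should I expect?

Some protein will be made before the block, and a response that needs very little input can conceal a large loss. In vascular muscle, a maximal calcium-suppressing response survives substantial inhibition of its signalling pathway, probably because a small pool of kinase suffices. Skeletogenic genes pose that problem in this urchin: 20 minutes of translation gives roughly control levels despite animalization, so showing their dependence takes a block before fertilization.

But the remnant has to be enough for the genes being measured. Mine mark endoderm and non-skeletogenic mesoderm, which need about eight and six hours of translation. Twenty minutes falls far short. I'll keep the planned release and expect both transcripts to drop more than twofold.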